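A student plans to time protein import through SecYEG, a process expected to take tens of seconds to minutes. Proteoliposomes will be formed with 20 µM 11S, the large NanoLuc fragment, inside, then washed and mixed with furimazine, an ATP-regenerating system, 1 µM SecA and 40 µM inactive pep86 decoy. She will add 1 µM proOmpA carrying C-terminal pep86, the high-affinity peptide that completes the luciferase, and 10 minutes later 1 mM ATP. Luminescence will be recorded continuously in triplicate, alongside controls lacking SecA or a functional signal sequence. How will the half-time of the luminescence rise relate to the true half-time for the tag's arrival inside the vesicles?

Let's put the two clocks side by side. Transport takes tens of seconds to minutes, and an arriving tag must then find 11S. If that binding were slow, we would be timing luciferase assembly. But the tag meets 20 µM 11S inside the vesicle. With a rough association constant of 10⁵ to 10⁶ per molar per second, we get a binding half-time of about 0.03 to 0.3 seconds. Binding would have to be tens to hundreds of times slower to compete.

Could the 11S run out? A vesicle 200 nm across holds roughly 50 molecules, and one 100 nm across holds about six. With few active translocons per vesicle and slow turnover, we should have enough for the initial rounds of import. Prolonged import into small vesicles could exhaust it and shorten the apparent half-time, which she can check by confirming that the kinetics hold at a different 11S loading.

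What about light from outside? The decoy is in fortyfold excess over precursor and occupies escaped 11S, while the ten-minute incubation lets any remaining background settle before ATP starts transport. Her controls will reveal what is left. Furimazine crosses membranes readily and has had the same time to equilibrate.

So we expect the luminescence half-time, measured from ATP addition above the settled baseline, to closely match the true half-time for tag arrival, lagging by roughly a second or less. That time includes initiation and translocation of the whole precursor, since the tag is at its C-terminus.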